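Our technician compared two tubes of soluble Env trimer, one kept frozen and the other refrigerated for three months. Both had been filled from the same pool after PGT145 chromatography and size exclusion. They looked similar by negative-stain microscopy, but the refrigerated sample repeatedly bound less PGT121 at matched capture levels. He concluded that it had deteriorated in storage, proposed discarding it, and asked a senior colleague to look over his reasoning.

Binding differences between similar-looking trimers arise either because different molecules were collected or because the molecules changed afterward. The first matters when preparations come from different antibody columns, which can select glycoforms that differ even at remote epitopes. These tubes were filled from one purified pool, so whatever PGT145 selected was shared equally between them.

His reading is therefore sound, and comparing columns would add nothing. He should discard the refrigerated tube, work from freshly thawed single-use aliquots, and shorten the permitted time in the refrigerator.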